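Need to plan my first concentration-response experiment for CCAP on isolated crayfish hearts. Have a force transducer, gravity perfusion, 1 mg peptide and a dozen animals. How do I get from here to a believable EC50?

Use two hearts to find the range, then aim for full curves from eight, leaving two spare.

Dissolve the CCAP to 1 mM in water (roughly 1 mL, corrected for the vial's net peptide content) and freeze small aliquots in low-binding tubes. Dilute into crayfish saline daily.

Perfuse at about 2 mL/min, through a cannula if possible, at a steady temperature around 15°C. Match flow and fluid height across reservoirs, because pressure changes alter the beat. Apply just enough tension for clear contractions, allow an hour to settle, and make a saline-to-saline switch to check for artifacts.

Pilot tenfold steps from 10 pM to 1 μM, then choose about eight half-log steps covering both plateaus. Apply them in ascending order until each response levels off, usually five to ten minutes, and measure amplitude and rate over the final minute. Wash for 30 to 60 minutes and repeat a middle dose. If that response is much smaller, suspect desensitization or rundown and switch to brief, separate applications in shuffled order with washes between.

Fit each heart's percentage change from baseline with a Hill curve, treating amplitude and rate separately. Average the log EC50s and report the back-transformed mean with its 95% confidence interval. If the pilots are still climbing at 1 μM, extend the range, since an EC50 needs a defined top.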